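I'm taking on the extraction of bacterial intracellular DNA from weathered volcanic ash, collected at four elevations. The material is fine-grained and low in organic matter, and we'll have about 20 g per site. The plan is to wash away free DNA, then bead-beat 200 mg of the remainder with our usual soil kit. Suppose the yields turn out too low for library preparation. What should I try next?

My instinct would be to load more ash, but the plan already has a few cells releasing their DNA into a great deal of powder. When solids share the lysis tube, they can cost more DNA than the cells on them deliver. They might soak it up, or they might protect cells from breakage; the cause hasn't been pinned down.

If ash does this, a bigger load could make things worse, and I might write off a site as almost lifeless. I know it can occur in sediment at a normal 200 mg, whereas soil often does better with its solids included. Results vary from lab to lab, and I can't assume which way ash will go.

My next move would therefore be to separate the cells before lysis. I'd wash 200 mg in 800 µL of 0.12 M sodium phosphate, pH 8, with 50 mg of acid-washed polyvinylpolypyrrolidone, then twice in 400 µL of buffer. After each wash, 10 minutes at 500×g should settle most of the ash. The pooled supernatants get 30 minutes at 10,000×g, with all spins at 4 °C.

To judge it, I'd first spike replicates with about 10^7 each of distinguishable gram-positive and gram-negative cells. I'd extract the pellet, the ash and both together, checking inhibition by dilution and comparing native 16S yields. If the pellet alone beats the combination, I'll keep the ash out and get more DNA by pooling separated cells from several portions.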